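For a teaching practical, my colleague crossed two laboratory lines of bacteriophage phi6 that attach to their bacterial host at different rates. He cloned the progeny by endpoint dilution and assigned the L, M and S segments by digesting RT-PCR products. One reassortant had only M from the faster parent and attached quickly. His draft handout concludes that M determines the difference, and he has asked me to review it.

The conclusion is plausible but premature. An endpoint well can start from several phages, and a clean digest can conceal a substantial share of the other parent's segment. It also says almost nothing about new mutations.

He should sequence all three segments from the assayed lysate and both parental stocks, checking traces for double peaks where the parents differ and noting any other changes. He should then pick fresh plaques and measure genotype and attachment for several, alongside an independently derived reassortant. Meanwhile, the handout should say that M is implicated, with mixture and mutation still possible.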